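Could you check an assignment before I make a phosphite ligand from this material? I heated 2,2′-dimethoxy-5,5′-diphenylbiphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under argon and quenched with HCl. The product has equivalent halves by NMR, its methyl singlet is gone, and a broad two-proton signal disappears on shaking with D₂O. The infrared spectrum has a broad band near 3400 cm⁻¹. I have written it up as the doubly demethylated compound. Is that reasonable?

Yes, your assignment is reasonable. Hot thiolate can cause trouble with 2,2′-bis(methylthio)biaryls, which may lose one sulfur and close to a dibenzothiophene. Your substrate carries methoxy groups and has no aryl–sulfur bonds, so that concern does not apply.

This is ordinary aryl methyl ether cleavage. The missing methyl signal, two exchangeable protons and OH stretch together support the 2,2′-diol. Finish your usual characterization, expecting a neutral mass 28.031 below that of the starting material. Then dry the diol thoroughly and proceed to the phosphite.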